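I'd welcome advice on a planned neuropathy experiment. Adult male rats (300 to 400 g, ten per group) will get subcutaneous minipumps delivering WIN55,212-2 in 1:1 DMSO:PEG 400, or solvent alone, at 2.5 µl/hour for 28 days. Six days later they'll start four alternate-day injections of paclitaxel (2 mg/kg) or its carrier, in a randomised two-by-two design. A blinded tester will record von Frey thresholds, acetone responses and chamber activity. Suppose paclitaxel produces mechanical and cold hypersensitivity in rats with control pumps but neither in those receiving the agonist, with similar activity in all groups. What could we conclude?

The control pumps are delivering DMSO and PEG 400 for four weeks, and DMSO in sufficient amounts can affect nerve conduction and pain responses. Here, though, the total is 60 µl a day, half of it DMSO, or roughly 0.1 g/kg/day given slowly under the skin. That is a low systemic exposure, and all four groups receive it, so any baseline shift is shared. The solvent would matter if it masked the neuropathy or left the rats unable to respond, but your solvent-pump rats develop both kinds of hypersensitivity after paclitaxel. It cannot explain why the agonist-treated rats do not.

You could therefore conclude that continuous WIN55,212-2, started before paclitaxel, suppresses the development of mechanical and cold hypersensitivity in adult male rats during treatment. Similar chamber activity argues against sedation or motor impairment as the reason for fewer withdrawals, and randomisation and blinding make allocation or scoring bias unlikely.

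Support this with the paclitaxel-by-agonist interaction for each sensory measure, using the rat as the unit and accounting for repeated testing. The group given agonist without paclitaxel will show whether the drug also changes normal sensitivity or mainly removes the paclitaxel-induced change. If you later want to claim protection that outlasts the drug, extend testing beyond pump removal and washout. For the infusion period, the result would be good evidence of a prophylactic antiallodynic effect.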